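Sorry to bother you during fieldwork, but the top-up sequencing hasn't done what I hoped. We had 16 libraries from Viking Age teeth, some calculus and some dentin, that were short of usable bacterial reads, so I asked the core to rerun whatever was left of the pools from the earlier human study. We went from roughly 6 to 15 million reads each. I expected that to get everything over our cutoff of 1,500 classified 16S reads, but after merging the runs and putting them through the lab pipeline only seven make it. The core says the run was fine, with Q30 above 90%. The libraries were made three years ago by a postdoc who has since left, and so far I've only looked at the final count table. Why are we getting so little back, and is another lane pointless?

My best guess is that those leftover pools had been enriched for human DNA. Whole-genome capture can roughly halve the share of 16S reads that classify in calculus, and cut it further in dentin, even when candidate counts look normal. Another lane of the same pools is probably poor value, but the original libraries may be fine. Q30 only tells you that the bases were read accurately.

Ask the core for the original submission sheet, and check the postdoc's notes for capture or bait names. Meanwhile, tabulate raw, trimmed, human, unique non-human, candidate 16S and classified reads for each library, by run and tissue. Where the numbers collapse should help separate these causes:

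1. The pools were captured. Look for heavy duplication, poor 16S classification, a high human fraction, or reads piling up on mitochondrial or SNP targets. Captured calculus can stay under 1% human, so a low figure doesn't rule it out. The fix is to shotgun sequence the pre-capture libraries, which also avoids any capture bias in the seven that passed.
2. The libraries are exhausted, which capture and extra PCR make more likely. Deduplicate across both runs together and see how many new molecules the top-up added. If there are few, and no pre-capture library remains, you need new libraries from extract or tissue.
3. The failures are mostly dentin. It often holds little oral bacterial DNA, so I'd prioritise the calculus and analyse the tissues separately.
4. The inserts are too short. Heavy trimming losses suggest adapter dimers, which a cleanup can reduce. Short fragments also give plenty of candidates but few classifications, so check lengths. They suit whole-genome classification better.

Also confirm that the pipeline input really contains both runs.

Only around 0.1 to 0.2% of bacterial shotgun reads are 16S, so try Kraken2 or MALT on all the non-human reads before spending anything. That may rescue several samples. Calculus phylum proportions tend to survive whole-genome capture, but finer ranks need checking against uncaptured data.

If you find pre-capture libraries, test them at 1 to 2 million reads each and scale up from the classified yield. Compare their classification rates with the pools', since the loss is unexplained and may differ with other baits. I'd only rerun the current pools if preseq predicts more unique molecules and the failures are already near 1,500. For captured calculus, budget roughly twice the shotgun depth. Captured dentin may never get there.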